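A single radioactive spot on a chromatography plate can conceal an impure lipid. When phosphate-labelled phosphatidic acid is digested with bee venom phospholipase, some product can also lose its phosphate, probably through a contaminating phosphatase. Equating substrate lost with product wanted then overstates the yield. In general, a procedure may perform more transformations than the one it was chosen for.

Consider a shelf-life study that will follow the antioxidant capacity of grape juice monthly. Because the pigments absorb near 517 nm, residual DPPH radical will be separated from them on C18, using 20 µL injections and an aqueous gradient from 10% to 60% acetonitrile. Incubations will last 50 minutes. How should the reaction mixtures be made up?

The design assigns all disappearance of a reactive molecule to one reaction, although another operation precedes detection. Any conversion during that operation is silently added to the total. Here the separation supplies the second reaction, as the venom preparation does for the lipid, and the juice would seem more potent than it is.

Water-rich gradients reduce DPPH to DPPH-H, and can abolish its peak even at 1 mM. In principle, a fixed loss L at concentration C multiplies inhibition by C/(C − L). Taking L as 0.25 mM, a true 40% reads as 80% with 0.5 mM DPPH, but as 44% with 2.5 mM.

The concentration must therefore be chosen first. Inject DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM under the study's gradient. Plot the area ratio of radical (517 nm) to DPPH-H (330 nm), and locate the plateau within the detector's linear range. If it begins near 2 mM, as in one system, mix five volumes of 3 mM DPPH with one of suitably diluted juice to give 2.5 mM.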